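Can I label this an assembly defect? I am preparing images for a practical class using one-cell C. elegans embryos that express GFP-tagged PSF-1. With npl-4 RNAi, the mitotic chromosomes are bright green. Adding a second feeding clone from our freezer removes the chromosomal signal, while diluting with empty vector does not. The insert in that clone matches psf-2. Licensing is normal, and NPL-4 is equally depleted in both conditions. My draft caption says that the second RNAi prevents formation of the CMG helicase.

Yes, keep your caption. Missing mitotic CMG is ambiguous when the depleted protein might activate the helicase, because losing an activator can erase that signal too. For such a protein, you would check whether GINS is absent from or persists on the chromosomes that stay condensed just after meiosis II. Your clone, however, targets PSF-2, which is itself a subunit of GINS. CMG cannot form without GINS, so there is no assembled helicase waiting to be activated. The ordinary interpretation holds, and you need no earlier movies.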